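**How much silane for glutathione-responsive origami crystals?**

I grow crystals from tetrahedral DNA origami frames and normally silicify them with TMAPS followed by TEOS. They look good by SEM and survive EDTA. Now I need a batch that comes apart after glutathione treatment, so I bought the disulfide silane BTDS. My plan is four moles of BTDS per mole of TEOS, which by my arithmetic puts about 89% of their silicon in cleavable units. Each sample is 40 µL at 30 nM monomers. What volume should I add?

Use about 1.9 µL of undiluted BTDS and leave out the TEOS. Your 89% describes the liquid you pipette in. On the DNA, TEOS probably forms a permanent network before much of the bulky BTDS joins, so expect your blend to resist glutathione. BTDS alone grows slowly, which is why it needs a generous dose.

First shake the crystals for 30 minutes at 4°C with 0.75 µL of TMAPS diluted 1:9 in methanol. Add the BTDS, bring the tube to room temperature in steps over about eight hours, and shake overnight.

To check the product, hold aliquots for three hours with or without fresh 10 mM glutathione, wash, and transfer to magnesium-free Tris-acetate-EDTA for three hours or more. Include bare and TEOS-coated crystals. SEM should show disassembly only for bare and reduced BTDS samples. If unreduced BTDS crystals also collapse, increase dose and time.

The evidence against blends is narrow, the mechanism is inferred, and labs report mixed outcomes. If you still want your blend, put it through that same check.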